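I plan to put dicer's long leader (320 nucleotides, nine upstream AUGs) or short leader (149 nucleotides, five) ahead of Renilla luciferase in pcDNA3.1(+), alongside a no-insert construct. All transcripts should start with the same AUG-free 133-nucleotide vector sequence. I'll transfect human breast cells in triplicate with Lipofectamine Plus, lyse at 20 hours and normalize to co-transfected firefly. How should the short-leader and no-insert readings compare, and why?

Let's follow the signal from plasmid to light. Both constructs use the same promoter, and firefly corrects for delivery. Each transcript is capped, and small ribosomal subunits scan the same 133 nucleotides. Without an insert, the first AUG they meet is Renilla's. With the short leader, they meet five others first. At each, some initiate, then terminate upstream or run past the Renilla start out of frame. We mainly get enzyme from those that skip all five or reinitiate. If each diverted just a fifth, roughly a third would remain.

Could length alone do this? We are going from about 133 to 282 nucleotides, and scanning handles such distances well unless there is stable structure. Any length effect should be small beside five AUGs.

We could also lose message, because upstream reading frames can trigger decay. That pushes in the same direction, although it affects the mechanism we can claim. After that, the enzyme, lysis and assay are essentially the same.

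So we expect the short leader to give clearly lower Renilla/firefly than no insert, plausibly by severalfold depending on AUG context, because fewer ribosomes reach the reporter start. Measuring reporter mRNA and mutating the five AUGs would confirm that explanation.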